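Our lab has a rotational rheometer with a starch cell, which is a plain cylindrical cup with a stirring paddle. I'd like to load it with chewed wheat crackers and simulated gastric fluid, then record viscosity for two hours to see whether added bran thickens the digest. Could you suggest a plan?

Chewed cereal gets dragged around a smooth cup and mixes poorly, at least in the Rapid Visco Analyser. Check your cell by stopping a pilot of each cracker early and looking for a lump on the paddle.

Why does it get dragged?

The cause isn't established, and the behaviour has only been mentioned in passing.

In that analyser, three evenly spaced vertical plastic wall strips, 1 × 1 × 50 mm, give mixing with about 1 mm clearance. Your clearance may differ, so measure it first. If either cracker drags, try strips, and compare both in that same cell once you have confirmed mixing.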